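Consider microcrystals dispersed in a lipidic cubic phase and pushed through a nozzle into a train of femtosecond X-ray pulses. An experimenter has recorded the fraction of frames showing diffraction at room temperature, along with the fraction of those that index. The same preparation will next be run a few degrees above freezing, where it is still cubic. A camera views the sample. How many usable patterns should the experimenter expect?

Each frame samples the crystals lying along one pulse's path through the stream. For random dispersion, their number is Poisson distributed with mean λ, proportional to path length. Empty shots have probability exp(−λ), so hit fraction H gives λ = −ln(1 − H).

Equating that path with the nozzle bore would predict no change on cooling. However, stiffened mesophase can swell and accumulate in lumps instead of detaching under the pulses. We therefore need the cold-to-warm diameter ratio r, averaged from dozens of beam-on measurements per temperature at the interaction point. Then

H(cold) ≈ 1 − exp(−rλ).

For sparse crystals, twice the width gives nearly twice the hits.

At either temperature, exactly one crystal occurs with probability Y = −(1 − H)ln(1 − H). The readily indexed share of hits, Y/H, falls as H rises. Yet Y itself grows until λ = 1, or 63% hits. Below that point, cooling yields more usable frames despite a lower indexing percentage.

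The model is approximate and sparsely tested, so base the final budget on indexed frames per collected frame in a short pilot.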